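A neuroscientist would naturally assume that a genetic label selective for Merkel touch cells in mouse skin stays selective in the mouth. Yet there, Atoh1-CreERT2 can mark mostly other cells, whose responses to pressure look convincingly real.

A yeast biologist might equally trust release of the protein Cdc14 to mark chromosome separation. In some checkpoint mutants it often occurs beforehand, for reasons unknown. The common pattern is a marker covering more ground than its validation suggested.

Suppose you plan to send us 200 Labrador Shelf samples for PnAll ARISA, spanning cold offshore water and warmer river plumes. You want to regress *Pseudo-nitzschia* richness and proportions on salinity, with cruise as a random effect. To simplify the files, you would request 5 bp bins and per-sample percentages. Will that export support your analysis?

That export makes the primers the sole judge of identity across contrasting habitats, and any unexpected match becomes part of your genus. Subpolar water is your equivalent of the mouth or the mutant, and other diatoms are the wrongly labelled cells. They would raise richness and lower true proportions wherever they occur, possibly creating a salinity effect.

PnAll is known to amplify *Fragilariopsis oceanica*, at 190 bp, and this species favours cold, salty water. Unidentified peaks may be other polar genera. Ask us instead for raw heights at 1 bp resolution, calibrated against sequenced products. Classify the peaks, then build richness and denominators from confirmed targets only. Where none occur, enter zero richness and leave proportions undefined. Refit with unassigned peaks included, and sequence any that alter your conclusion.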